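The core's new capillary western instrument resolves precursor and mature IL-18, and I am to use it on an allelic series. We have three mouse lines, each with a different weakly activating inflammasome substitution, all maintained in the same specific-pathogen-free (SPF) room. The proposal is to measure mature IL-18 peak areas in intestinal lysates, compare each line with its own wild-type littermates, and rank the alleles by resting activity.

Cleaner peaks won't tell me why the IL-18 was cleaved. Commensal-induced and mutation-driven IL-18 land in the same peak, and the microbial share could be large enough to make all three alleles look normal. I might end up ranking noise.

The change has to come in the housing. For each line, I want homozygotes and wild-type littermates bred germ-free, with sterility verified, and the same pair kept SPF. I expect the wild-type peak to shrink toward the detection limit without microbes. An allele that signals on its own can then remain visible.

I'll match ages and sexes, use whole ileum and colon, balance groups across runs, and normalize the mature peak to total protein. For every allele and segment, I'll estimate the excess over wild type in both environments, then test whether the germ-free excess is larger.

Little is known about how widely this holds across alleles. I'll therefore rederive one line first, guided by serum IL-18, and see whether its control background collapses. I'll report rankings for both environments, because an allele needing microbial ligands could go silent in isolators.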